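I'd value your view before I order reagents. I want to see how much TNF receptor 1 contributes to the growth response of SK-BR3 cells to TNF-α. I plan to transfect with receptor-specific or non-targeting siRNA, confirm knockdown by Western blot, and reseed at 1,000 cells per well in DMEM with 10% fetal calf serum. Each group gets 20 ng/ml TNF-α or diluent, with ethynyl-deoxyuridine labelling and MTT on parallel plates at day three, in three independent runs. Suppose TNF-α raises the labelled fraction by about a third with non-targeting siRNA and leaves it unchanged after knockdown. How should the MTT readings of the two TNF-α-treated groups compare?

Let's start with what each assay counts. Ethynyl-deoxyuridine gives us the fraction of cells making DNA during labelling, while MTT gives us the reducing activity of all the viable cells accumulated over three days. If the extra labelling reflects faster cycling, we should get more cells and more formazan.

We can put a rough size on that. With a doubling time of about two days, SK-BR3 cells manage about 1.5 doublings. A rate one third higher throughout gives two doublings, or about 40% more cells, and a delayed response gives less. Starting from 1,000 cells, we stay well short of confluence, although absorbance will be low enough to need careful blank subtraction.

Could TNF-α kill cells through receptor 1, or change MTT reduction per cell, and so hide the gain? It would have to remove roughly a quarter of the signal to cancel our upper estimate. That is possible, but nothing here suggests such toxicity in cells responding with increased DNA synthesis, and nuclear counts from the labelling plates would reveal it. We should also ask whether knockdown alters attachment or basal growth, which our two diluent groups will show.

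So we expect the TNF-α-treated non-targeting group to read higher than the TNF-α-treated knockdown group, by roughly 10–40% if their baselines match. The knockdown group should stay near its own diluent control. Expressing each reading relative to its own diluent gives us the cleanest measure of the receptor's contribution, and the plan is reasonable to order for.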